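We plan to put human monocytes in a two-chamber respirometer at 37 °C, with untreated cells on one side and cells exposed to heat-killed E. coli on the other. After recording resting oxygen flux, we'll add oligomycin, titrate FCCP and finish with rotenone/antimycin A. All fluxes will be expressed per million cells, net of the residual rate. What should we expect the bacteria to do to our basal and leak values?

Part of the answer depends on the history of your blank. You measure it on living material that has just been through several treatments, then treat it as though it had held steady throughout. Any change that those treatments provoke is carried backward into the earlier results, with its sign reversed.

Your blank is the residual flux after uncoupling. In macrophages carrying many mycobacteria, consumption after FCCP and then rotenone/antimycin A can exceed the resting rate, probably because of an oxidative burst. Should your stimulated monocytes behave similarly, their basal and leak values will read too low, perhaps below zero, and you could report suppression where there is little or none. The evidence is thin and comes from different cells, so I can predict neither that this will happen nor the true effect of your bacteria.

You can find out by measuring the residual rate in matched cells that never meet FCCP. Load both chambers with the same stimulated suspension. After oligomycin, titrate FCCP into one and equal volumes of vehicle into the other, then add the inhibitors to both at the same time. Replicate this, and do likewise with untreated cells. If the residual rates agree, your planned subtraction is adequate. If FCCP leaves them higher, calculate basal respiration and leak using each condition's own FCCP-free residual.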